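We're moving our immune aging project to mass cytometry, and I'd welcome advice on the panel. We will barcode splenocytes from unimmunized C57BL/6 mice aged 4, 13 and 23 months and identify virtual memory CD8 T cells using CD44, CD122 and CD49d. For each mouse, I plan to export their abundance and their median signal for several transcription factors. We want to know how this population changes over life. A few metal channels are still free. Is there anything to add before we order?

A quick export from that gate could show a protein changing with age when all that has changed is the mixture of cells. It could also flatten a real trend in abundance. Your three markers capture a Helios-enriched Ly49+ population along with the Ly49− cells, whether you detect them with metals or fluorophores. The Ly49− cells become steadily more frequent with age, while Ly49+ CD44hi CD122hi cells reach a high in midlife and then recede.

Labs don't all get the same results, so run a pilot to see how much this affects your colony.

1. Assign a free metal to anti-Ly49C/F/I/H, clone 14B11, and include Helios in the intranuclear stain. Ly49 is the essential addition, and it needs a channel to itself.
2. Take a few mice at each younger age and a larger group at 23 months, since old animals are highly variable. Count viable cells from each spleen before barcoding.
3. After normalization and debarcoding, select live single CD8 T cells, then CD44hi CD122hi CD49dlo events. Divide these by Ly49.
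4. Confirm that Helios is enriched on the positive side. This verifies the phenotype, though it doesn't demonstrate suppression.
5. Record the positive share, f, for every mouse. The Ly49+ frequency is gate frequency × f, and the Ly49− frequency is gate frequency × (1 − f). Express each as a share of live cells and multiply by the spleen count for absolute numbers.
6. Calculate your age comparisons, including the medians, once for the whole gate and once with the Ly49+ events removed.

If the two analyses agree and Ly49+ cells are a minor component, keep your planned export. If those cells are plentiful, profile them separately. Wherever removing them materially changes an answer, divide the gate at all three ages and present both fractions beside the total.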